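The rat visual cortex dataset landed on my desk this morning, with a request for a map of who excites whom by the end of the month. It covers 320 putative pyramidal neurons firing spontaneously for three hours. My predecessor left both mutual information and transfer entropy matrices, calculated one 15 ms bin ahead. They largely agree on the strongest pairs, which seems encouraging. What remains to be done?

Above all, I must split those strongest pairs by the sign of their lagged correlation. Both measures reward a spike that predicts silence, so their agreement is little comfort. Even pyramidal populations can fill the tail with anticorrelated pairs, mostly unconnected, that force the threshold upward.

I'll tabulate source state against the target's next state, writing 1 for a spike, and compute n11·n00 − n10·n01. Only pairs above zero stay. I'll record what fraction of the tail is negative, without calling it inhibition. If that fraction is large, I might get several times as many connections at the same precision. If it's small, little will change. Background removal can follow, as I expect less from it.

I shouldn't discard anything until I trust the lag, though, since a real synapse can come out negative at the wrong one. If the correlograms show sharp timing and assorted delays, I'll rescan with roughly 1 ms bins and sign each pair at its cross-correlation peak. That combination hasn't been validated, so I'll first test it on simulated networks with known connections.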